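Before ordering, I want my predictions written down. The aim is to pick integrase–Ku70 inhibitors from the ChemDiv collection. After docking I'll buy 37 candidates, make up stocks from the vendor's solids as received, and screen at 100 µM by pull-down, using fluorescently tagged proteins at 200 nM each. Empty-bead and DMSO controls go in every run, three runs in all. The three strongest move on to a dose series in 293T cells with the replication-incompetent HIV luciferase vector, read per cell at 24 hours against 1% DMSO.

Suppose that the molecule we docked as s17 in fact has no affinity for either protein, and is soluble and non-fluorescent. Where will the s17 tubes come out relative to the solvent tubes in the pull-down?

From the proteins' point of view, the experiment begins when each, at 200 nM, meets its partner and a 500-fold excess of s17. During incubation, s17 molecules collide with them and leave without binding. Because the compound is soluble, there is no precipitate to carry protein down, and nothing suggests colloidal aggregation. The complex forms and is captured as it would be in DMSO alone. During washing, some complex dissociates, but at the same rate in both sets of tubes. Free s17 leaves with the washes and contributes no fluorescence, so appreciable optical interference at readout is also unlikely.

The proteins do, however, encounter everything in the vendor's solid. An impurity at 1 mol% would be present at 1 µM, five times the concentration of either protein. A reactive intermediate or residual metal could therefore matter, as could a wrongly supplied compound, and neither empty beads nor DMSO would reveal it. Repeating the run with the same stock would simply reproduce the effect.

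For that to change the result, though, this particular vial must contain something that disrupts the complex at around micromolar concentration, or a different main component that happens to be active. Minor impurities are common, but ones with that activity are much less so, and nothing given points to one. The concern carries more weight for the three strongest of the 37 samples, because choosing the winners also selects for any active contaminants. It does not make interference the likely outcome for one specified non-binder.

The prediction to record is that the s17 tubes will match the solvent tubes, at about 100% of control pull-down within assay scatter, and well above the empty-bead background. A reproducible decrease would call for LC-MS and NMR checks and a retest of repurified or independently made material before crediting the docked structure.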